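Dimmer cells, less uptake: that would be my quick reading of an experiment with curcumin-loaded nanoemulsion droplets, and it could be wrong. Curcumin lowers the fluorescence of the tracer DiD in the droplets themselves, by an unknown mechanism. My note from this reading is that a treatment can change how much signal a given amount of material yields.

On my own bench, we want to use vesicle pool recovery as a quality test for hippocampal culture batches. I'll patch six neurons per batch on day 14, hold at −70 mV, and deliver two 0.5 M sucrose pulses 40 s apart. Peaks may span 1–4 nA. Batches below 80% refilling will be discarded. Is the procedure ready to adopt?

Charge per vesicle is my equivalent of brightness per droplet, and I need it to hold steady between pulses. Poorer electrical access would lower it, most of all for large currents, so I could throw away my most strongly connected cultures.

Sucrose itself can raise access resistance about twofold by pulse two, so the cutoff must wait. I'll measure resistance on our rig 100 ms before every pulse, dividing a 5 mV hyperpolarizing step by its peak capacitive current. Then I'll replace "80% refilling" with recovery relative to reference cultures having comparable response sizes and resistance changes.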